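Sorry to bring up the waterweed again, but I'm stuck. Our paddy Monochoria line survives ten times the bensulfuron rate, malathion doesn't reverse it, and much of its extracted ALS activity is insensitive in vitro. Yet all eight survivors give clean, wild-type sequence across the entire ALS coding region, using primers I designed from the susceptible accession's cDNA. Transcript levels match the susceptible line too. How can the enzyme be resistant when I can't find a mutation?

My best bet is that you're sequencing the wrong copy of ALS. Monochoria vaginalis has several ALS genes, and a mutation in just one can confer resistance. Primers designed from susceptible cDNA could favor a wild-type copy, giving clean reads while missing the mutant. A mixture of resistant and sensitive enzymes also fits much, but not all, of the activity being insensitive. Your malathion and transcript results point the same way.

Align the published Monochoria ALS copies and check your primer sites against each. Then design copy-specific primers and amplify genomic DNA from two or three survivors and a susceptible plant. Look first at Pro197, the usual site for sulfonylurea resistance, then Asp376 and Trp574, using Arabidopsis numbering. Plant ALS genes generally lack introns, so genomic DNA is straightforward.

Alternatively, use primers in regions conserved across all copies and sequence 20 to 30 clones per plant, or send the products for long-read amplicon sequencing. Avoid relying on direct Sanger reads here, since one mutant allele among several copies can disappear into the baseline. If that finds nothing, RNA sequencing of both lines avoids ALS primer bias altogether.

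Once you have a candidate, confirm that the copy is expressed and that the mutation tracks with survival in all eight plants and is absent from the susceptible accession.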